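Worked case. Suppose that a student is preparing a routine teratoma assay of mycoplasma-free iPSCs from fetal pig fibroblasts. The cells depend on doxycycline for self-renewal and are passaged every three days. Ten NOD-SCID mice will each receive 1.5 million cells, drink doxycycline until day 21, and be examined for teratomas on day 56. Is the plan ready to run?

Patchy engraftment is the familiar concern, but ten mice allow for tumors in only half.

The weaker point is that a maintenance signal ends on a fixed date, however little has grown. Tissue that still needs such a signal contracts without it, and the smaller it starts, the sooner it becomes unusable.

Here, day 21 may find only small nodules. Plain water can reduce these grafts to about an eighth of their volume in a week, probably because transgene dependence outlasts engraftment. By day 56, a competent line could be scored as negative.

The student should replace the dates with a size rule. Doxycycline, at 2 mg/mL in the water, continues until a tumor approaches 10 mm, within humane limits. Seven weeks is a tentative allowance. Withdrawal then lasts just seven days, with daily measurement and earlier harvest if the diameter halves or falls to 5 mm. Sections are stained for βIII-tubulin, smooth muscle actin and SOX17, all of which can be detectable by then, alongside a pig-specific marker.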